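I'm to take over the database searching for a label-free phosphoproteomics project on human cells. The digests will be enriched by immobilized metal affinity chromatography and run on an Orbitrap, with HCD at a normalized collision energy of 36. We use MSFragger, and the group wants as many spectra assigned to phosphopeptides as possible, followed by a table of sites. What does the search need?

At this energy, much of the phosphate falls off during fragmentation. My instinct is to cover retention and loss with a hybrid search, allowing phosphate as both a variable modification and a labile mass offset. But offsets alone give about 15% more matches than hybrid in data like ours, and about 30% more than a conventional search.

So I'll remove phosphate from the variable modifications, enable labile mode and enter offsets of 0, 79.96633, 159.93266 and 239.89899 Da on S, T and Y. I'll turn on delta mass localization, set the fragment remainder to −18.01056 Da and leave diagnostic and peptide remainder ions empty. Neutral loss removal stays on, since water loss has the same mass as that remainder. I'll report mass shifts as variable modifications and filter to 1% FDR with Percolator.

A summed offset can identify a peptide with several phosphates without placing them. The site table therefore needs its own step, and I'll build it with PTMProphet in lability mode, leaving out the phosphoric acid neutral loss.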